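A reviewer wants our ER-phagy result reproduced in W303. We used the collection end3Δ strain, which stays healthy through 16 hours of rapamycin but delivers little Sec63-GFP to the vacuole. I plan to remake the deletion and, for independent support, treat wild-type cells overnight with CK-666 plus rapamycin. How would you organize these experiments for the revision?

Expect both overnight experiments to be spoiled by cell death. Severe actin-patch defects make prolonged rapamycin hard to survive, so the healthy collection strain is the oddity and probably carries a suppressor. To check that inference, plate it with fresh knockouts and their parents at permissive and high temperatures. Count dead cells early and late in treatment, and retain 16 hours only where survival is good.

Build the revision around a three-hour experiment. Pretreat an End3 and Pan1 double degron strain with 250 µM auxin, or wild type with 250 µM CK-666, for 90 minutes. Verify loss of the proteins or of actin-patch function, then add rapamycin to 200 ng/mL. At zero and three hours, determine what percentage of Atg11 puncta coincide with Atg40. Solvent controls and auxin-treated untagged cells should roughly triple, while defective cells rise less.

Because this does not measure degradation, add myo5Δ at 16 hours and report free GFP/(free GFP + fused GFP) relative to wild type. Test GFP-Atg8 cleavage too, so the reviewer can judge selectivity.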